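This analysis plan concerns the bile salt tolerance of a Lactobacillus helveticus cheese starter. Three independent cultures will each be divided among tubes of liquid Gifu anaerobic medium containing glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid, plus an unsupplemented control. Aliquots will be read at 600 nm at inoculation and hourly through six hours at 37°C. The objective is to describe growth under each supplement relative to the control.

The natural first choice is 0.1% throughout. However, that much glycodeoxycholic acid can turn these cultures solid during incubation, preventing repeated sampling. We will therefore use it at 0.05%, retaining 0.1% for the rest, including taurodeoxycholic acid, which remains measurable despite having the same core. As documentation is scant, a full-length pilot will check pourability and pipetting hourly, with and without inoculum. Thickened conditions will be invalidated and repeated at lower concentration. The outcome will be relative turbidity, calculated as 100 × treated / control OD600 after blank correction.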